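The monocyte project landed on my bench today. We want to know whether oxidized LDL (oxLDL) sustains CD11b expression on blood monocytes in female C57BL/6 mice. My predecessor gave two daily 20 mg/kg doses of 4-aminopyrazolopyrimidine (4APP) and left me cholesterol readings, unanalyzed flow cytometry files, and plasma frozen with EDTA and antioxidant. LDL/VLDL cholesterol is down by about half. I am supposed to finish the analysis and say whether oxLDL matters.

Before interpreting CD11b, I need to know whether these mice lost any oxLDL. They went on oxidizing their remaining LDL, and oxidation per particle can roughly double under 4APP. That would give 0.5 × 2 = 1, the same exposure as vehicle. The evidence for this is narrow, but I can check it in our frozen plasma.

I'll run immunoassays for apoB and for oxidized phospholipids, using E06, with native and oxidized LDL standards. Loading must be by equal plasma volume, because matching apoB would only show oxidation per particle. I'll call oxLDL depleted only if its level per mL drops beyond replicate error and the spread among controls. As a second estimate, I'll isolate LDL by gel filtration and multiply relative 8-isoprostane per unit of protein by relative LDL concentration.

Without depletion, flat CD11b leaves our question open. I would then propose 4APP versus vehicle within both wild-type and Nox2-deficient mice, to limit oxidation itself. Adding back oxLDL or verified native LDL at equal apoB would test specificity.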